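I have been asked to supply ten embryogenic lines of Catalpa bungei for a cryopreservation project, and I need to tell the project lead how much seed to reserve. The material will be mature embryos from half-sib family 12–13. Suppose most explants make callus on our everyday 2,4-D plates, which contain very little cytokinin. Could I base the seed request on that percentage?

I cannot, because that callus would all be brown and would die over repeated subcultures, leaving nothing to freeze. I need MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, where just over half the explants give green callus. Light is my best bet for induction. The green tissue then goes through DKW medium and back to MS, both with benzyladenine, zeatin and a little naphthaleneacetic acid. Losses along the way suggest three or four embryogenic calli per hundred explants. I will switch media and request enough seed for 400 explants.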